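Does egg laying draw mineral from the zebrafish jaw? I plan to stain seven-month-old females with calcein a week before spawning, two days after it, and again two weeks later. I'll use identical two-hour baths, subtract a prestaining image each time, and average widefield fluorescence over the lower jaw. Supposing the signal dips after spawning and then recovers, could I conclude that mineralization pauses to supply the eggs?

Your argument depends on everything that takes the dye being the tissue you care about. When a marker is shared, changes in the other population get reported under the wrong name. In mouse immunology, a reporter used to count innate lymphoid cells also labels T cells, so the supposed population can largely consist of something else, whose properties it then inherits.

Your extra population is in the skin. Females as well as males have breeding tubercles on the lower jaw, and these could raise your first and last readings while leaving the middle one low. You might get the whole curve with no change in bone.

Calcein stains the tubercles' dead keratinized caps. They can be shed within a day, particularly after spawning, and staining takes 7–14 days to return, which fits your schedule uncomfortably well. Prestaining subtraction won't remove this.

Map the tubercles at all three sessions. Exclude every spot they occupy at any of them, plus the surrounding glow, or mask the epidermis in confocal stacks. Plot tubercle fluorescence separately, and treat the dip as evidence about bone only if it persists in the cleaned region, ideally with histology to support it.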